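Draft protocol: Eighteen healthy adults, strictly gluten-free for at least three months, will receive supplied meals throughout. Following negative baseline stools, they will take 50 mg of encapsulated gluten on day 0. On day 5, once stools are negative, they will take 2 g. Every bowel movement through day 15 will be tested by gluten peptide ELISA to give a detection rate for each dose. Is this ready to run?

Comments: Consecutive doses feed one measurement, so we should ask whether the first could still be emerging when the second is scored. After grams of gluten it could, since peptides sometimes return a week or more later, after a run of negatives, and inflate the next dose's rate.

For that to happen, the excretion windows must overlap. Here the earlier dose is 50 mg, which in healthy adults taking capsules shows for up to about three days. Five days exceeds the recommended four, and ordinary gluten intake lies months back. The schedule can run unchanged.

1. Dose on days 0 and 5 as written.
2. Mix each stool thoroughly and test duplicate aliquots.
3. Credit positives at 0.5–3 days to 50 mg, and those from day 5.5 onward to 2 g.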